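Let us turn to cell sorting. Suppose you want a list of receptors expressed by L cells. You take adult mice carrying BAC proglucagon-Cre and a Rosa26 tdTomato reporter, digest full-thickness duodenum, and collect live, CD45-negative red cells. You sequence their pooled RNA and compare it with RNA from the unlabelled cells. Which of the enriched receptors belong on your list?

A cell lands in that tube because it, or an ancestor, once made Cre. With this driver, that includes hormone-negative mesenchymal cells that appear in villus cores after birth. Your digest releases them, your CD45 gate lets them through, and their receptors look enriched too.

So go back to adult sections before trusting the list. Stain for GLP-1, vimentin and α-smooth muscle actin. You need both mesenchymal markers, since some of these cells show one and some the other. Score the lamina propria separately across many villi, because the label comes in clusters. For each mouse, divide red GLP-1-positive cells by all red cells, stroma included. That is your specificity, and you must measure it because the stromal share is poorly known.

Then separate epithelium from stroma, sort red cells from each, and test your receptors in both. Could you just discard everything expressing vimentin? No, because roughly one in eight upper intestinal L cells expresses it too. A receptor earns its place when you find it in hormone-positive epithelial cells.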